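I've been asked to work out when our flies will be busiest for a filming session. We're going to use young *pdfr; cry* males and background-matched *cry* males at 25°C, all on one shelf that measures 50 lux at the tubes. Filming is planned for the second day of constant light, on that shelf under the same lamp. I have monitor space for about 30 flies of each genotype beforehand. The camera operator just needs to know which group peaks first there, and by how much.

What will my answer be used for? In flies lacking both CRY and PDF signaling, the activity peak in constant light moves with intensity, while *cry* controls hardly move. That would matter if I were carrying the result to a brighter room, or saying in general that losing PDF signaling delays activity. But both groups get the same measured 50 lux, and the filming will happen in that very light. One intensity answers the question.

So I'll do the ordinary run. I'll entrain both groups side by side for five days in 12:12 light-dark, then release them into constant light. For each fly, I'll fit a cosine to day two and take the time of its peak. I'll summarize each genotype with a circular mean, so that peaks on either side of midnight average sensibly. Then I'll subtract control from mutant and wrap the result as ((difference + 12) mod 24) − 12, with positive meaning later.

The camera operator gets the two peak times and their difference, labeled as day two at 50 lux.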